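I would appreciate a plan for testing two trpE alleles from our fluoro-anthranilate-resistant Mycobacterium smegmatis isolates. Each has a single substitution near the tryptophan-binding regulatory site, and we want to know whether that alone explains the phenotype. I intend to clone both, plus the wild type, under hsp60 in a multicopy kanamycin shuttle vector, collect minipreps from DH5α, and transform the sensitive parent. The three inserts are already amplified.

Electroporate the two mutant ligations directly into M. smegmatis. Your promoter is also active in DH5α, where feedback-resistant trpE can give no correct clones even though the wild type behaves normally. The likely reason is chorismate depletion or anthranilate excess. Do not assume that rich medium or the absence of the partner subunit prevents this, or that picking extra colonies will overcome it.

1. Make electrocompetent M. smegmatis before ligating, and save most of each mutant reaction for those cells. The wild type can pass through DH5α.
2. Clone directionally or dephosphorylate the vector, since weeding out empty plasmids is slow in mycobacteria. Include a vector-only ligation.
3. Desalt into water. Start with a 0.2 cm cuvette, 2.5 kV, 25 µF and 1,000 Ω. Expect far fewer transformants than intact plasmid gives, and plate the full recovery on 25 µg/mL kanamycin. Incubate for three to five days.
4. If you wish, try a small aliquot of each ligation in DH5α. Success with the wild type alone points to selection against the mutants. Fully sequence any rare mutant clone, as it may be inactivated. If the wild type fails too, examine your ligation and cells first.
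5. Run colony PCR across a vector-insert boundary, which shows orientation and ignores chromosomal trpE. Screen more colonies if the vector-only background is high.
6. Confirm candidates by digesting amplicons and sequencing the promoter and whole insert. Rescuing the plasmids into E. coli would expose them to the same selection you just avoided.
7. Measure fluoro-anthranilate susceptibility in medium lacking tryptophan. Feedback-resistant alleles are dominant and should lower it, while the wild-type construct should resemble empty vector.

The basis for this route is narrow and comes from BCG, with no direct proof of toxicity. Step 4 lets you check whether it applies to your alleles. Cooler growth and lower copy number are not established remedies.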